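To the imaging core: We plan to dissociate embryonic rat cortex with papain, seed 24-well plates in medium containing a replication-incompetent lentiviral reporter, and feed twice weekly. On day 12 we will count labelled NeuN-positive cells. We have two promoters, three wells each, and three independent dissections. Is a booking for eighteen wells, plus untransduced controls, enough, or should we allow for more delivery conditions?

Reply: Extra conditions would be needed if anything stood between the vector and the cells, because a shielded target gets counted as an unresponsive one. Nematode larvae, for instance, can stain falsely negative when their cuticle keeps antibodies out.

Established neurons appear to be shielded by a hyaluronan-rich matrix, and adding 10–30 U/mL hyaluronidase with the vector for at least two days labels more of them. But the matrix must be there when the vector arrives. Yours meets freshly dissociated cells, and whatever they build by day 12 cannot undo an integration. Transduce with vector alone, and book the eighteen wells and their controls.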